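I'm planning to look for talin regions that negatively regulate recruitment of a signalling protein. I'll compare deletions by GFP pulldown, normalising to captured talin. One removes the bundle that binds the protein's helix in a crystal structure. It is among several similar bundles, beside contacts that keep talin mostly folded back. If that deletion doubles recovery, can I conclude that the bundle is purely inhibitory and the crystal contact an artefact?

**Best answer**

People will ask whether the deletion simply expresses better, but your normalisation covers that.

The difficulty is that one piece can both do a job and suppress the rest, so its removal reports only the net effect. Receptors displayed on yeast illustrate the suppression: dropping a hydrophobic end can reveal antibody binding, probably by reducing aggregation.

Your bundle could bind the helix while also helping to keep its neighbours covered. You would be discarding a true site because others took over.

Deleting a proven talin site can raise recovery above wild type, probably because the starting level is masked and the exposed sites outweigh the loss. Test the bundle and other candidates as short fragments, and check that a helix mutant loses the gained binding. Before claiming that talin has opened, try an independent activating mutation with and without the deletion. If opening explains the gain, deletion should leave binding unchanged or lower in that background.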